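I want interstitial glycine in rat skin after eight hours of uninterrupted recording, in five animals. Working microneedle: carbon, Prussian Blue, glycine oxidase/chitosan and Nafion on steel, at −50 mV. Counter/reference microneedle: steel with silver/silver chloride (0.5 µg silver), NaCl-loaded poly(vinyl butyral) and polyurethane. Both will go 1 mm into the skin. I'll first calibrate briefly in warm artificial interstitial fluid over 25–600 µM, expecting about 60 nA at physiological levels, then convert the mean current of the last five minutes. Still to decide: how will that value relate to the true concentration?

Let's draw the whole circuit. Glycine oxidase makes peroxide, and Prussian Blue reduces it at the working needle. With only two electrodes, an equal oxidation must run at the other needle, turning silver into silver chloride. Our current tracks glycine only while that reaction holds the reference potential steady.

So how much charge can we draw? Our 0.5 µg of silver is about 4.6 nmol, worth 0.45 mC at one electron per atom. Eight hours at 60 nA needs 1.7 mC, nearly four times as much. We run out after roughly two hours, or sooner if some silver is inaccessible or already chloridised. The NaCl layer supplies chloride but cannot replace metal, and a brief calibration uses too little charge to reveal the problem.

Once the silver is gone, that needle must drift positive to support another oxidation, perhaps on the steel. The potentiostat still holds a −50 mV difference, so our working electrode drifts positive too. Prussian Blue then stays increasingly in its oxidised form and peroxide reduction falls away. We would see a dwindling current, much as if glycine had disappeared. Fouling or enzyme loss could lower it further, but we don't need either to predict failure.

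The last five minutes will therefore most likely give a severe underestimate, possibly near zero, in all five rats, and no calibration factor will recover the truth. We should add a separate counter electrode so that the reference carries essentially no current, or use tens of micrograms of accessible silver, well above the 1.9 µg consumed. Then we should verify eight continuous hours at about 60 nA in vitro and recalibrate after each animal.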